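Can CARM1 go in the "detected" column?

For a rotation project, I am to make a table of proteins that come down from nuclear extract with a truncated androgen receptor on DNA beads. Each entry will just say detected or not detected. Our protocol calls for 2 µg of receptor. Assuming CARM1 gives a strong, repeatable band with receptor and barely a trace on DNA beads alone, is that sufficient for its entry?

Yes, it is. Receptor loading becomes a concern when you want to say how well something is recruited, or when a band is missing. The truncated variant ARv7 brings down less CARM1 when loaded at roughly four times its optimum, so a good recruiter can look poor. In those cases you would try a range of receptor amounts through the whole pulldown and choose by recovery of a known coactivator.

Your CARM1 entry needs only a yes, and you are assuming a signal far above the control without receptor. Even if 2 µg costs you some recovery, the CARM1 that you do recover still came down because receptor was there. Finding the optimum would not change this entry.

Give both sets of beads the same extract and washes, run them side by side, and save an image showing both lanes at one exposure. Note the receptor amount in the table legend. Stay with the protocol's 2 µg and, given that band, enter CARM1 as detected.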